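Can an accurate count give a wrong ranking? In gland RNA sequencing, reads over a whole transcript are used to estimate production of a secreted peptide. Some genes have most reads in a long noncoding tail, for reasons nobody knows, and so rank too high. Any sum can mislead like this when only one part of it matters.

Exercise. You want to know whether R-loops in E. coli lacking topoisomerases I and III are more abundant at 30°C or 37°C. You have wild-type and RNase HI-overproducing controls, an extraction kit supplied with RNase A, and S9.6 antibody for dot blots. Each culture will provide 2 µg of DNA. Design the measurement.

Solution. Start by asking what enters the sum, since every additional contributor pushes it upward. Coding reads are matched here by hybrids, and tail reads by double-stranded RNA, which binds S9.6 only five to six times more weakly. This RNA can remain after the kit's digestion, especially in the mutant. Overproducing RNase HI diminishes it, so successful rescue proves nothing about a spot's identity. An apparent temperature effect could belong to either material.

There is no region to exclude by computer, so remove the RNA at the bench. Set up two 300 ng aliquots per culture, each with about 2 units of RNase III, and add RNase H to one. Allow three hours at 37°C, extract with phenol/chloroform, precipitate, and spot half of each. With the double digests nearly blank, compare temperatures using the signal lost to RNase H.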